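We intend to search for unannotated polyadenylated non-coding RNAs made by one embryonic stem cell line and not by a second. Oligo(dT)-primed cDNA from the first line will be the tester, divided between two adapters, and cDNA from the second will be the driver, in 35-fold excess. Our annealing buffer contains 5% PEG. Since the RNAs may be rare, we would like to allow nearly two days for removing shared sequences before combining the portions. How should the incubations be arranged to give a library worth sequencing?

Run the first hybridization for 45 hours in 5% polyethylene glycol (PEG), then raise PEG to 15% for the second. The reasoning starts from which molecules end up in the library.

In the first hybridization, shared tester sequences pair with the abundant driver, and a longer incubation improves enrichment. However, each tube holds only one adapter, and only hybrids carrying both amplify efficiently. Every useful molecule must therefore form after pooling, from strands that are still unpaired.

For simple second-order annealing, the unpaired concentration is C = C0/(1 + kC0t), where C0 is the starting concentration, k the rate constant and t the time. A large t leaves a small C, and pairing after pooling proceeds at a rate proportional to k times the concentrations of the two partners. PEG crowds DNA and increases k, which would let scarce strands meet.

This depletion is the likely account, although heat damage offset by better yield could also explain the behavior. The outcome holds either way. With embryonic stem cell cDNA at a constant 5% PEG, a first step longer than about 18 hours gives no amplifiable library. With 15% in the second step, a library amplifies even after 45 hours, and enrichment of a transcript absent from the driver improves more than tenfold.

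The amount to add follows from conserving PEG. Adding volume v of stock at S percent to a pool of volume V requires 5V + Sv = 15(V + v), so v = 10V/(S − 15).

1. Denature each adapter-tagged portion separately with 35-fold driver in 5% PEG.
2. Anneal for 45 hours.
3. Pool the portions without denaturing again and determine the volume.
4. Mix in the calculated stock, such as 2.5 µl of 55% PEG for 10 µl.
5. Anneal for 24 hours.
6. Fill in the ends and amplify with the adapter primers.

Shared transcripts persist at low levels, so check unannotated sequences in both lines and pursue those found only in the first.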